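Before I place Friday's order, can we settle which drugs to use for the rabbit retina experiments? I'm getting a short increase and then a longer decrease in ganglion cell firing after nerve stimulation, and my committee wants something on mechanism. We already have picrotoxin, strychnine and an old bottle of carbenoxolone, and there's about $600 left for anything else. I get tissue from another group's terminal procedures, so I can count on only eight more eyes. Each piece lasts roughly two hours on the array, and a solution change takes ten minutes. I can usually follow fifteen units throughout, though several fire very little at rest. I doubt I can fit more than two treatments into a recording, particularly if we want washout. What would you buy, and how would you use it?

I'd buy NBQX disodium salt (10 mg), D-AP5 (10 to 50 mg) and sodium meclofenamate (the smallest bottle), which should fit within $600. Skip the old carbenoxolone, which has substantial side effects and reverses poorly.

Give each piece one treatment, with 20 minutes of baseline, 10 of exchange, 20 of recording and 40 of washout. Score the increase and decrease separately, since their mechanisms may differ. I'd allocate the eyes like this:

- Use three for 100 µM picrotoxin plus 1 µM strychnine. Losing the decrease implicates synaptic inhibition, while persistence suggests something like intrinsic afterhyperpolarization.
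- Use three for 100 µM meclofenamate, allowing 20 to 30 minutes to act. Losing the decrease here too suggests coupled inhibitory amacrine cells, and shows the drug acted. Losing the increase implicates coupling, but it may well survive, possibly because nerve stimulation briefly raises the cells' own excitability. Keep that explanation tentative, since blockade can be partial. Washout is often incomplete, so check that antidromic spikes persist.
- Use two for 10 µM NBQX plus 50 µM D-AP5. A surviving response argues against a glutamatergic relay.

If you can keep extra pieces in oxygenated Ames in the dark, run all three treatments on each eye, adding a drug-free time control and separate picrotoxin and strychnine tests as tissue allows.

These drugs all shift resting rate, and you can't measure suppression in a silent cell. Pick a background light that sustains firing above 1 Hz, and if the glutamate blockers silence everything, raise potassium by 2 to 3 mM, with a matching control, since potassium itself may favor the early increase. Count eyes as your replicates.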